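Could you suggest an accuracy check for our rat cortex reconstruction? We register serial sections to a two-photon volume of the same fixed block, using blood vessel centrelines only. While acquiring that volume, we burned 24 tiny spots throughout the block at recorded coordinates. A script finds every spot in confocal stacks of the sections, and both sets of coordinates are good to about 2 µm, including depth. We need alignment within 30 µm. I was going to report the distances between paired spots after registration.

The usual approach is the one you propose, and its weakness is that errors in locating the targets get charged to the registration. That matters when an expert picks anatomical points by eye, since her error can dominate and must be measured on a simulated stack with known transforms. Your targets are independent burns, located by instrument to a small fraction of your tolerance, so you can go straight ahead.

1. Freeze the vessel-based registration, T, and keep the spots out of any tuning.
2. Pair each detected spot, x, with its recorded position in the block, y.
3. Calculate |T(x) − y| in three dimensions, with every axis in micrometres.
4. Report all 24 distances, their median and maximum, and the 2 µm coordinate uncertainty.
5. Look at the vessel overlays around any spot near or beyond 30 µm, and mention regions without spots.

You can read these distances as registration error. If they are well under 30 µm across the block, the reconstruction meets your requirement wherever you have sampled it.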